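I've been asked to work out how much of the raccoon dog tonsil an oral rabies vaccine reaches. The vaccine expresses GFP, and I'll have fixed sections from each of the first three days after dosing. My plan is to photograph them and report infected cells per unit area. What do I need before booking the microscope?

I need an antibody against nucleoprotein (N). In fixed fox tonsil, some N-positive cells have no visible GFP, and N seems to gain ground on days 2 and 3. That rests on pictures without counts and may not carry over to raccoon dogs, but a green tally could run low.

I'll check by locating cells through N and noting GFP for each. If N-only cells stay rare, GFP will do. If they're frequent or rising, I'll use cell-type markers to distinguish infected epithelium from phagocytes or debris before including them.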